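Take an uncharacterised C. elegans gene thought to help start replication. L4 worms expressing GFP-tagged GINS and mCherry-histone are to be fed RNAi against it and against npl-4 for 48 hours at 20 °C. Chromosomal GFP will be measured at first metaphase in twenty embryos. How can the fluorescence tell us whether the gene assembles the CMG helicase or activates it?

Begin with what produces the signal:

GINS at metaphase = GINS recruited − GINS lost beforehand.

Reading a small result as poor recruitment assumes that npl-4 RNAi makes the last term zero. SLD-2 undermines that assumption. Without this activator, GINS is recruited, yet little may remain at mitosis, perhaps because idle helicases fall apart or because fewer are completed.

One measurement cannot fix two unknowns, so recruitment needs its own observation. Verify depletion, then film each embryo every 10 seconds at 24 °C from meiosis II anaphase through mitosis. Early GFP that later disappears disqualifies the metaphase value.

The histone channel suggests where to measure instead. Activation defects delay decondensation, most likely because unwinding DNA is what opens the chromosomes. That makes the still-compact female chromosomes the natural place to try. Assembly defects can cause a delay too, so the informative variable is GINS during the delay. Calibrate it against npl-4 RNAi alone and with SLD-2 or the assembly factor DNSN-1 depleted.

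If GINS is absent and licensing is normal, favour assembly. If it persists, with CDC-45 bound and early EdU reduced, assign the gene to activation.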